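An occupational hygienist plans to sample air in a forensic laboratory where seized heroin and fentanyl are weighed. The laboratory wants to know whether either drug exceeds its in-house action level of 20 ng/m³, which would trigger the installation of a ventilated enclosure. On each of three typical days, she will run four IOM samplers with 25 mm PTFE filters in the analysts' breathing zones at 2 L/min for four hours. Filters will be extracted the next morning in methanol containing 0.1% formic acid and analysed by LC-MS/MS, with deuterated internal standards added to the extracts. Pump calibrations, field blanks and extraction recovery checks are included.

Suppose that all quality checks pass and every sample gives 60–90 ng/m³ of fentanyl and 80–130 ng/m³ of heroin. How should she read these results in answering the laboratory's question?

At 2 L/min for four hours, each sampler draws 480 litres, or 0.48 m³. Air at the action level would therefore deliver 9.6 ng of drug to the filter. The reported concentrations correspond to about 29 to 43 ng of fentanyl and 38 to 62 ng of heroin, and even the lowest results are three and four times the action level. The useful question is whether any plausible error could have inflated them that much.

Consider losses first. Heroin can hydrolyse, some dust can settle on the cassette walls without reaching the filter, and extraction can be incomplete. Internal standards added to the extract cannot correct for anything lost earlier. However, the recovery checks passed, and all these losses would make the results too low. They could undermine a finding just below the action level, but here they would only mean that the true exposure was higher.

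Errors in the other direction deserve more attention. Contamination during handling is plausible in a drug laboratory, but the field blanks argue against it. A stray grain of powder might spoil one filter, yet it would hardly produce twelve similar results over three days. Calibrated pumps exclude a threefold error in air volume, while selective LC-MS/MS detection with deuterated standards makes interference or signal enhancement of that size very unlikely.

We should also ask whether four hours can represent a working day. If the action level is an eight-hour average, the most favourable assumption is that the analysts breathe no drug at all for the remaining four hours. That halves the results to 30 to 45 ng/m³ for fentanyl and 40 to 65 ng/m³ for heroin, all still above 20. The samples also came from breathing zones on typical days, so they describe the exposure the laboratory cares about.

She can conclude with high confidence that both drugs exceed the action level during routine work. She should report that, and the laboratory should go ahead with the ventilated enclosure.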